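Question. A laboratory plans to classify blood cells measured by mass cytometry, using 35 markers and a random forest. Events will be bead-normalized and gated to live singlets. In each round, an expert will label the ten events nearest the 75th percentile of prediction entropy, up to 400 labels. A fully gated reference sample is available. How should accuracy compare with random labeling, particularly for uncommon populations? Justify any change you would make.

Model answer. Drifting instrument sensitivity is the familiar concern, but bead normalization addresses it.

The important feature is that training examples always come from the same interior position in a difficulty ranking. This leaves the most confusing cases unseen and sacrifices variety as well. Random choice, however inefficient, supplies some of each. That double loss is the probable, though untested, reason why selection near the 75th percentile falls below random selection in doublet-filtered single-cell expression data.

Here, uncommon populations such as dendritic cell subsets may occupy the neglected tail. Accuracy may thus be lower than with random labels, and the laboratory might wrongly blame its antibody panel. The shortfall against random selection also appears in mass cytometry, but the size of any loss for this panel and these populations is unknown.

The laboratory should not assume that moderate uncertainty guarantees at least random performance. It should leave artifact removal to singlet gating and inspection of individual events, and plan to label the ten highest-entropy events per round. To settle the matter, it should simulate top-entropy, 75th-percentile and random selection on the reference, with 400 labels each over about ten train-test splits. If the pattern transfers, held-out balanced accuracy should be highest for the first and lowest for the second.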